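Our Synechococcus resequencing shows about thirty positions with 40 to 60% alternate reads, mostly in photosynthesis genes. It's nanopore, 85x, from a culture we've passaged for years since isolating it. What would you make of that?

My best bet is that reads from different gene copies are piling onto one locus. In order of likelihood, I'd consider these causes:

1. The reference may lack or collapse copies of psbA or psbD, or shorter reads may be mismapping between them, especially where they differ densely from the reference. Look for unusual depth, clipping, low mapping quality and alternate bases matching another copy. Copies can swap reads without changing depth.
2. Two lineages, or differing chromosome copies, may coexist after years of passage. Both alleles would persist in reads anchored in unique flanks.
3. Methylation can cause basecalling errors, usually on one strand, which a current super-accuracy model reduces.

Check a few sites in IGV, then assemble with Flye and remap reads longer than 5 kb. Judge by base counts, since callers can silently skip mixed sites. If the mixtures vanish, the culture is fine. If they persist on both strands, sequence several single colonies and your earliest stock.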